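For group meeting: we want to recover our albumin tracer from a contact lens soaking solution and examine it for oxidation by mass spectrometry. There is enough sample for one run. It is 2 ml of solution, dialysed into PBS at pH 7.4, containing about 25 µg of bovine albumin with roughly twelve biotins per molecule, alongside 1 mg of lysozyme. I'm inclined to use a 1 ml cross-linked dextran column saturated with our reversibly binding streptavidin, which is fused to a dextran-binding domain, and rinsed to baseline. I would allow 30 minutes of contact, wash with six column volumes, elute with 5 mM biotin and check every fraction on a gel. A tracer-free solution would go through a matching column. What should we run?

We have about 0.4 nmol of albumin carrying 4.5 nmol of biotin. If the saturated column holds a milligram or so of fusion protein, which is a guess, it offers tens of nanomoles of sites, so capacity is ample. Lysozyme outweighs the tracer fortyfold, but it should stick little to neutral dextran in PBS, and even 0.1% carryover would be only 1 µg. Twelve biotins could hold each albumin at several points and slow its release. Still, 5 mM biotin is a large excess over the sites and should block most rebinding, so we expect tailing more than outright loss.

The less comfortable comparison is between the tracer and the streptavidin itself. The fusion is held on the dextran noncovalently, and saturation leaves few vacant sites to catch molecules that let go. Losing just 2% of a milligram would release 20 µg, about as much as our entire sample. Rinsing to baseline shows only that leakage is slow, and material could accumulate during a pause or across pooled fractions. Streptavidin peptides would not make albumin unidentifiable, but they could crowd out scarce oxidised peptides or complicate an intact spectrum. We cannot be sure leakage will be that large, but the gel and matching blank would only reveal it after we had committed the sample. Some bare dextran downstream should recapture the fusion cheaply while letting released albumin through.

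There is also a volume mismatch. A 1 ml bed cannot hold 2 ml, so loading everything and then stopping the flow would give most of the sample little contact.

We will run the column with about 0.5 ml of uncoated dextran packed beneath the separately saturated resin, and feed the sample slowly over the 30 minutes. The blank gets the same arrangement. We will wash and elute as planned, counting volumes for the combined bed, and pool the albumin fractions, including any tail, after seeing the gel.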